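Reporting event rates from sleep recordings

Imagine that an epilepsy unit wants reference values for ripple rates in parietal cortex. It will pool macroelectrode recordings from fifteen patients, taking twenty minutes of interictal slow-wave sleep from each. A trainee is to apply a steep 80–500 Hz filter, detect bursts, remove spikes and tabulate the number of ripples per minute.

A table built straight from these detections would include events that peak below the ripple band. Roughly a fifth do so, despite the filter and spike removal. Before naming a burst, compute its unfiltered time-frequency spectrum and find the maximum at the burst's center, searching from 60 to 500 Hz with line noise handled. Confirm peaks under 80 Hz by several regular raw cycles longer than 12.5 ms, survival after baseline correction, and no distinct higher peak. The first remedy to try is listing these confirmed events separately as gamma.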